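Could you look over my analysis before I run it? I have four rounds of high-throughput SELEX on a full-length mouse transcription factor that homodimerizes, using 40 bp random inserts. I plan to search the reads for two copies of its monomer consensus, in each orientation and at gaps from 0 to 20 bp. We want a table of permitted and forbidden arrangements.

Don't call a tight arrangement forbidden from those counts. At about 0–1 bp, one half can lose its resemblance to the monomer, hiding even the dominant dimer. Build full-length matrices from enriched long seeds and their single-mismatch neighbors, constraining neither half. If one half comes out different, change its informative bases in the matrix and rescan reserved reads. Matches should fall severalfold, or the normal half may explain the signal. The precedent is narrow and comes from plants, so check your own matrices. If both halves match the monomer, your counts should suffice.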